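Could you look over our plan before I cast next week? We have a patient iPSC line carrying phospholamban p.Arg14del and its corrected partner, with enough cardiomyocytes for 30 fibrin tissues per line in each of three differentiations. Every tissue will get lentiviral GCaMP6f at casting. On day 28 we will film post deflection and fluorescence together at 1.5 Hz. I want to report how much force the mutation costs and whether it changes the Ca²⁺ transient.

Keep GCaMP6f out of the tissues that supply your headline number. Weeks of Ca²⁺ binding can strengthen phospholamban-mutant tissue while slightly weakening controls, potentially hiding half the deficit or more. The evidence comes from one patient background, so test it in yours.

Divide each line's 30 tissues into ten untransduced, ten with empty vector and ten with sensor, matching viral doses. Record them all in the same external Ca²⁺.

For each arm, calculate R = mean mutant force / mean corrected force. Report 1 − R from the untransduced arm as the mutation's cost, and compare that arm with empty vector to detect effects of the virus.

Next calculate I = R(sensor) / R(empty vector), taking its confidence interval from the genotype-by-vector interaction on log force, with batch in the model. A value above one indicates masking. Absolute forces will show whether mutants improved, controls weakened, or both.

Your GCaMP transients may come from partly treated tissue, so check them against sensor-free cells briefly loaded with Fura-2, including time to 80% decay.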